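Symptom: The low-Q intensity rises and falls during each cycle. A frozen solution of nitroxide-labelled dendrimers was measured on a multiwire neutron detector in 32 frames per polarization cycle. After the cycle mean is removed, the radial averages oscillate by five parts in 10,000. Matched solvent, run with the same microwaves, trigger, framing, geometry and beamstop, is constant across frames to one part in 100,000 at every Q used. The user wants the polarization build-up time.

Fit the mean-subtracted data directly with your usual build-up model, including polarization-dependent incoherent scattering.

Extra correction is needed when a multiwire detector has its own modulation locked to the frames. That can mimic changing transmission in a beam spot, spread along the wires to low Q, and survive removal of the cycle mean. It would also appear in identically cycled solvent. Here the solvent is steady to a fiftieth of the signal, so subtracting it would only add noise. Attribute the oscillation to the sample and report the fitted time with its uncertainty.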